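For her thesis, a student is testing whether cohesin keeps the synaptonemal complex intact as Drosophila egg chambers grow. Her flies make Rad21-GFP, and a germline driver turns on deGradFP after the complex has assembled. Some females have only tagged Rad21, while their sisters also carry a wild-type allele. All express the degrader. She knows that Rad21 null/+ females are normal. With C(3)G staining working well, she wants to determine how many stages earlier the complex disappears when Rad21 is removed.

**1. Which baseline would most people pick first, and what is wrong with it?**

They would pick the sisters with a wild-type allele, because one copy seems sufficient. However, null/+ females never lose installed subunits, whereas these sisters incorporate Rad21-GFP and then have it destroyed. Their complexes may also fall apart early, concealing about half the effect.

**2. What should she compare instead?**

She should breed from a parent heterozygous for the degrader, obtaining each Rad21 genotype with and without it. The degrader-free females are the negative controls, and the induced heterozygotes form a partial-loss group. For about 30 ovarioles per genotype, she records when C(3)G turns nucleoplasmic with only chromatin dots remaining, then tests each matched pair of groups by Mann-Whitney.

**3. How can she tell whether her heterozygotes really are affected?**

She must check, because laboratories have reached differing results. Assembly should begin normally, and disassembly should come earlier than in their degrader-free counterparts. Those counterparts should match both uninduced null/+ females and females expressing the degrader with only wild-type Rad21.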